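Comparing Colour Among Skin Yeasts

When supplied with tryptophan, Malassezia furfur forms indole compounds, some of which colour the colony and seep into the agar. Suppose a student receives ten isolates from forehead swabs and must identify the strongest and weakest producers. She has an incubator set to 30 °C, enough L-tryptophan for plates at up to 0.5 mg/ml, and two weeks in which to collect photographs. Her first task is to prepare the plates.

Her choice of agar can decide the ranking. Peptone-free mDixon is a sound starting point, as is a glucose, salts and lipid medium containing sulfate. She should screen on one and try every pale isolate on the other, always beside tryptophan-free controls. Traditional Tween 80 agar is unreliable alone at these concentrations, because some able producers scarcely brown on it. Colour reflects the strain and the available carbon and inorganic sulfur, in addition to nitrogen. Since the supporting evidence covers few strains, the second medium is her own check on each pale result.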